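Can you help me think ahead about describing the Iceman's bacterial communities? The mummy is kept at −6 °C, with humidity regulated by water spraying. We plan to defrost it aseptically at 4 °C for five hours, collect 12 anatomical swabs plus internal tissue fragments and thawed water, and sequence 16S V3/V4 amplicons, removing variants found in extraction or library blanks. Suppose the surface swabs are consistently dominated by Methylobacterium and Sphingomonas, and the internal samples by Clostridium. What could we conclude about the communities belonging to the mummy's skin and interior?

A swab collects whatever DNA has accumulated on a surface, and 16S sequencing does not distinguish ancient from recent or living from dead. So I would first ask what has been reaching that surface, and here the spray water stands out.

Methylobacterium and Sphingomonas are typical inhabitants of purified water systems, tubing and other wet, nutrient-poor surfaces. Repeated spraying could deposit their cells and DNA for years. They would not need to grow at −6 °C, and killing them by treating the water would not necessarily remove their DNA. Because any ancient DNA on the skin will be scarce and mostly fragmented below the roughly 460 bases needed for V3/V4, even modest modern input could dominate.

Your blanks will not catch this, since they only sample contamination introduced during laboratory processing. Aseptic thawing cannot remove earlier deposits, and agreement across 12 swabs is just what spraying the whole body would produce.

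The interior is more sheltered, and Clostridium fits anaerobic colonization of tissue after death, possibly from the gut. Its age remains uncertain, though, because your amplicons favour intact DNA, including that in spores or later colonizers. The thawed water may mix surface and internal material, so it is no independent control.

I would sequence filtered spray water, nozzle swabs and chamber surfaces, and compare exact variants with those on the mummy. Shared dominant variants would strongly support a conservation source. Shotgun sequencing could then test the internal Clostridium for the short fragments and terminal cytosine deamination expected of ancient DNA.

You could conclude that the surface and interior carry different bacterial DNA today. The interior plausibly holds a postmortem community of undetermined age, while the surface profile most likely reflects the humidifying water and should not be described as the Iceman's own skin community.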